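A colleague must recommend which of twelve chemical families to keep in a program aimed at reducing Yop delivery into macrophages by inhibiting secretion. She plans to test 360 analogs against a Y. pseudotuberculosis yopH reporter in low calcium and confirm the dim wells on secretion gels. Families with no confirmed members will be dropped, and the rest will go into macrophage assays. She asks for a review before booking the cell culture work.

The detail that matters is that a family must lower promoter activity before anyone looks at its effect on secretion. Under these conditions, a compound can reduce secretion by 30–50% with no detectable change in the reporter or in secretion gene mRNA. It can still reduce delivery into host cells, which is the program's goal. A useful family could therefore be recorded as inactive, and gels of reporter hits would never reveal the mistake.

The reporter is thought to respond through feedback from secretion, which might require roughly 70% inhibition or might depend on the step blocked. In the latter case, even a potent family could vanish. Both possibilities call for measuring secretion for all 360 analogs.

1. Use a strain that secretes a YopM–β-lactamase fusion, which reveals inhibition the reporter misses. Pregrow it at 26 °C in low calcium.
2. Dispense 25 µl per well into 384-well plates, with each analog at 50 µM and replicate wells of DMSO alone. Incubate at 37 °C for two hours.
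3. Spin the plates for five minutes and add 10 µl of each supernatant to 10 µl of nitrocefin at 500 µg/ml.
4. Measure absorbance at 490 nm after 30 minutes. Derive the cutoff from replicate noise, so that reproducible partial effects count.
5. Discard analogs whose effect comes from toxicity or inhibition of the β-lactamase.
6. Confirm the remainder on gels. Inspect several secreted proteins, because one protein in one assay may not represent the others.

The macrophage experiments remain necessary to establish the effect on delivery, and any search for compounds that block delivery alone would also need cells. For this decision, she should rank the families by confirmed secretion inhibition and carry the modest ones into macrophages along with the strong.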